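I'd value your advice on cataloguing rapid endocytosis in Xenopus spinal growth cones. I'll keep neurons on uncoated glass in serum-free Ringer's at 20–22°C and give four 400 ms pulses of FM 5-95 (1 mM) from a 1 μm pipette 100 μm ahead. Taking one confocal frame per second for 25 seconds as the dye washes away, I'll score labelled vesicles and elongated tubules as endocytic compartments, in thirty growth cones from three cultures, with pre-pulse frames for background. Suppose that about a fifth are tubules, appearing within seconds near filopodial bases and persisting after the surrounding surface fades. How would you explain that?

Consider what the growth cone experiences. It sits in Ringer's at a comfortable temperature for Xenopus, moving and recycling membrane, when a brief cloud of dye arrives, much diluted from the pipette. Dye enters the outer leaflet and then leaves again as the cloud disperses. Membrane that seals off during those seconds keeps its label. With no fixation or transfer, and only 25 exposures, you are watching a cell close to its undisturbed state.

Could the tubules be surface folds or dye-rich patches? Folds are plausible at filopodial bases and would look bright initially because they contain extra membrane. However, they remain open to the bath, and FM 5-95 leaves exposed membrane quickly. To mimic your result, they would have to hold dye many times longer than the adjacent surface, whereas diffusion out of a micron-scale fold takes roughly a second or less. A very narrow-necked invagination might account for an occasional example, but probably not a fifth of the structures.

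The pulses might also provoke uptake, but brief puffs from a fine tip 100 μm away should cause little mechanical disturbance, and the diluted dye is present only briefly.

I would explain the tubules as real, rapidly formed endocytic compartments, most likely reflecting bulk retrieval of membrane where filopodia and lamellipodia are being remodelled. Their shape and speed suggest a route other than individual clathrin-coated vesicles, although the images cannot establish the machinery. Catalogue them as a separate class, comprising about a fifth of the labelled compartments.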